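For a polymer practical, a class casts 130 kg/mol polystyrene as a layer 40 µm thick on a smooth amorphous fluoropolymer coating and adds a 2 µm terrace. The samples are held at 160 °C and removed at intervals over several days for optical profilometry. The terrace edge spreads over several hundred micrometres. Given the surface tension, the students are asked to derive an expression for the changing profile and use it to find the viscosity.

A hasty answer might see long chains on fluoropolymer and multiply the fitted viscosity severalfold to allow for slip. The derivation shows why that would be wrong here.

A gently curved surface with tension γ produces a pressure p = −γ ∂²h/∂x². Integrating the velocity through the layer, with viscosity η and slip length b, gives the flux Q = (γ/3η)(h³ + 3bh²) ∂³h/∂x³. Sliding therefore multiplies the flow by about 1 + 3b/h₀, where h₀ is the base plus half the step.

For polystyrene above roughly 100 kg/mol on this coating, b plateaus near 300–350 nm, a scale set by monomer size times monomers between entanglements. Tens of nanometres holds only for short chains. Slip consequently dominates films a few hundred nanometres thick and still doubles the flow at 1 µm.

Here h₀ is 41 µm, so the factor is only about 1.02, and the ordinary no-slip treatment is adequate. Conservation of volume gives ∂h/∂t = −(γ/3η) ∂/∂x[h³ ∂³h/∂x³]. Fix the thicknesses, fit γ/η, confirm that the profiles collapse against x/t^(1/4), and report η without correction.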